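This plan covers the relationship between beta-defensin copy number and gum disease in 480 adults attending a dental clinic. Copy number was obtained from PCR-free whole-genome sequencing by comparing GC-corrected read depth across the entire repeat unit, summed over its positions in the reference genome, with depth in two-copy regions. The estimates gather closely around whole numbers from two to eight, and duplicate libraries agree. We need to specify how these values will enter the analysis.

We will round each estimate to the nearest integer and report it as diploid copy number. Tight clusters can conceal undercounting when a ratio assay depends on one primer pair, because a variant beneath a primer can remove a whole copy from every replicate. Our counts come from read depth over the full repeat, so no locus-specific primer has to bind, and a copy carrying a point variant still contributes its reads. The integers will therefore enter the regression on gum disease as planned, without further typing or a special qualification.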